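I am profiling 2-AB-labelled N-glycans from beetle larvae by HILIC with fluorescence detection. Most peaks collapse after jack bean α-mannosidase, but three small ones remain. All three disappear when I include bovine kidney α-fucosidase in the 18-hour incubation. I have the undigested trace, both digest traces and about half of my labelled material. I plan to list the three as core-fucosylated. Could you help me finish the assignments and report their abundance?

Hold off on that label. Bovine kidney fucosidase can contain up to about 0.2% β-N-acetylglucosaminidase. A terminal GlcNAc shields its arm from mannosidase, and overnight the contaminant may remove that shield, letting mannosidase erase a minor glycan that never had fucose. Core fucose does not protect the mannose arms, so it would not explain their resistance anyway.

Steps 2 and 4 below matter most.

1. Look up the side activities on both enzyme certificates, and add their substrates to your candidates, including hybrid and truncated complex glycans.
2. Set up four aliquots: undigested, β-N-acetylglucosaminidase alone, mannosidase alone and fucosidase alone. A peak that moves with glucosaminidase and at least partly resists mannosidase has terminal GlcNAc, though it could carry fucose too.
3. Track the products in glucose units (GU). Man3, Man4 and Man5 glycans with one extra GlcNAc run near 5.0, 5.7 and 6.7, falling to about 4.3, 5.2 and 6.2 when uncapped. Fucose loss also subtracts about 0.5 GU, and either route can end near 2.6 GU in the combined digest, so neither shift nor endpoint decides it.
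4. Obtain masses from undigested material. Fucose contributes 146.06 Da and GlcNAc 203.08 Da. Address linkage only once fucose is confirmed.
5. Incubate your fucosidase with a fucose-free, GlcNAc-terminated standard at the same substrate amount, dose and duration. Contamination is a likely rather than proven cause of such losses, and lots vary. If GlcNAc comes off, change to recombinant fucosidase or a shorter digest that still cleaves a fucosylated standard.

Meanwhile, describe the peaks as "mannosidase-resistant, possibly GlcNAc-terminated, fucose unconfirmed" and omit them from fucosylation totals. Measure their areas on the undigested trace, because mannosidase alone can remove anywhere from a fifth to most of such a peak.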